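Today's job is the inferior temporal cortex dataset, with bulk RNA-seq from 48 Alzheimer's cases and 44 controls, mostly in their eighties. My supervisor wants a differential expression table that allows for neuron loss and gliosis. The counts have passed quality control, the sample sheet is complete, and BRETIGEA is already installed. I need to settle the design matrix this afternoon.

The usual move is to add all six cell scores, but scores appear even when their markers share almost nothing. That's what I anticipate for oligodendrocyte progenitors (OPCs), whose markers correlate around 0.1 while other types reach 0.4–0.8.

I'll check median pairwise correlations within each top-100 list, then see whether estimates agree over 100 random marker picks (50 from the top 500; 25 from 250 for OPCs). Anything incoherent and unstable goes. Unless my data surprise me, I'm keeping only neurons, astrocytes, microglia, oligodendrocytes and endothelial cells.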